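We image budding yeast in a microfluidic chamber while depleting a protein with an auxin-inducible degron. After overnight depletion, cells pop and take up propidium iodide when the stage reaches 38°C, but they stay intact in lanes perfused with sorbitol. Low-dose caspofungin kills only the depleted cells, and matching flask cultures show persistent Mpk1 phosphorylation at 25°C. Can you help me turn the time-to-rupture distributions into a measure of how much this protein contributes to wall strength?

The standard analysis would fit survival curves and equate earlier rupture with a weaker wall, but that assumes equal pressure inside all the cells. Overnight depletion could instead cause glycerol to build up. The cells would then fortify their walls through Mpk1, become dependent on the glucan synthesis that caspofungin inhibits, and pop when heated without osmotic support. Rupture times cannot separate these possibilities, so I would proceed this way.

1. Start building the degron into a gpd1Δ gpd2Δ background, since this is your test of cause. Both deletions are needed, as either alone may fail to protect. Compare rupture, caspofungin killing and phospho-Mpk1 with and without auxin. Consider homozygous diploids for stronger lysis and fewer suppressors.
2. Measure cell-associated glycerol per A600 in cool, sorbitol-free flasks after the same depletion. Include undepleted cells, auxin-treated untagged cells and an fps1Δ positive control.
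3. Transfer washed, exponentially growing cells into water at A600 near 0.7. Add 150 µg/ml Zymolyase 20T and divide each subsequent reading by the initial one. Run undepleted and enzyme-free samples in parallel.
4. Read the results together. Quicker digestion, unchanged glycerol and continued popping favor a faulty wall. Delayed digestion, raised glycerol and protection favor excess turgor. Disagreement leaves the matter open, since remodeling can make a faulty wall hard to digest.
5. If glycerol is implicated, deplete the protein in fps1Δ cells at a partly permissive temperature, trying about 34.5°C first. Poorer growth suggests overproduction, and no added defect suggests impaired export through Fps1. Verify by measuring labeled glycerol release on hypo-osmotic shock, expressed relative to the amount loaded. Protection by multicopy FPS1 and growth on 5–10 mM arsenite strengthen the export explanation. Bright Fps1 fluorescence does not show that the channel works.

None of these assays measures pressure or mechanical strength directly, so report your curves as susceptibility to lysis and use the tests to explain its origin.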